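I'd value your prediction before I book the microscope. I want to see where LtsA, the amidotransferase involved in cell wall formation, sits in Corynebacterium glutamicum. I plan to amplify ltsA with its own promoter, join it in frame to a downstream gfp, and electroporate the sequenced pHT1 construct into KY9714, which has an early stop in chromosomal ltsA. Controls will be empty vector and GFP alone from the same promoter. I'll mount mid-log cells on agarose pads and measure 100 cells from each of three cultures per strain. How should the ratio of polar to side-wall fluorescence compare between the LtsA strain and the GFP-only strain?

I'd expect a higher polar to side-wall ratio in the LtsA strain, though I'm less sure of the size of the difference than its direction.

Corynebacterium builds new wall at its poles and, during division, at the septum. LtsA amidates peptidoglycan precursors, so those are the natural places for it to concentrate. It is a soluble enzyme, so I'd anticipate enrichment over a cytoplasmic background, perhaps only modest. GFP alone should fill the cell evenly, giving a ratio near one, or slightly below because the tips are thinner.

Could the GFP itself take LtsA to the poles? It has no targeting signal, and your GFP-only strain will show any positional preference of its own. The fusion would have to misfold and collect in polar aggregates, which is mainly a problem of heavy expression. Plasmid copies will raise the level somewhat, but using the native promoter and mid-log cells makes that less likely. Your host also gives you a convenient readout of folding, since a working fusion should rescue KY9714's lysozyme and temperature sensitivity relative to empty vector. I wouldn't change the design over the tag.

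Go ahead and book the microscope. Subtract the empty-vector background, score septa separately from poles, and compare the strains using the three culture means. Look for brighter tips, and a band at midcell in some dividing cells, against a uniform glow in the GFP control.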